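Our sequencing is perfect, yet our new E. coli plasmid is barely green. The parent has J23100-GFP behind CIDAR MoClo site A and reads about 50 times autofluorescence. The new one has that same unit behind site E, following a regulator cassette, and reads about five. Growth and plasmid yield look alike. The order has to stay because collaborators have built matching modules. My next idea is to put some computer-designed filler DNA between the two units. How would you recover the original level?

The likely cause is the scar itself. RNA polymerase touches DNA just upstream of this short promoter, and site E typically weakens J23100 by an order of magnitude relative to A. Subtracting background, your loss is (50 - 1)/(5 - 1), or about twelvefold, which fits.

Filler upstream of the scar leaves that contact unchanged. Even after the scar, a designed sequence may raise or lower expression unpredictably, so let a screen choose it.

Use the dim plasmid as your template and the parent as your target. Amplify outward from the boundary between scar and promoter with two 5'-phosphorylated primers, each with an 18-base degenerate tail. Treat with DpnI and ligate the blunt ends to create random 36-base spacers. Measure roughly two 96-well plates of colonies by flow cytometry, and keep those with geometric means closest to the parent's. Retest and sequence them. If none match, change the promoter or ribosome binding site.

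Check the chosen spacer and promoter behind another junction, share them as a single part, and measure each finished assembly.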